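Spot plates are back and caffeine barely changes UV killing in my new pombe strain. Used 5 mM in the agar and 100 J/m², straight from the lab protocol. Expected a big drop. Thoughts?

My first suspicion is that the UV dose is outside this strain's useful range. Check the spots without caffeine:

- If UV barely killed, increase the dose, since wild-type pombe tolerates 100 J/m² fairly well. Check the lamp with a meter too.
- If killing was already heavy, try 10 to 50 J/m². Caffeine acts partly by overriding the Rad3 checkpoint, so a checkpoint-defective strain may show little extra effect.
- If killing was moderate, suspect the plates or caffeine resistance. Pour fresh ones, adding caffeine after autoclaving.

Repeat beside the parent with 0, 5 and 10 mM caffeine and 0, 50, 100 and 200 J/m², using fivefold dilutions. If only the parent responds, the difference is probably real, so confirm it with colony counts and an independent isolate.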